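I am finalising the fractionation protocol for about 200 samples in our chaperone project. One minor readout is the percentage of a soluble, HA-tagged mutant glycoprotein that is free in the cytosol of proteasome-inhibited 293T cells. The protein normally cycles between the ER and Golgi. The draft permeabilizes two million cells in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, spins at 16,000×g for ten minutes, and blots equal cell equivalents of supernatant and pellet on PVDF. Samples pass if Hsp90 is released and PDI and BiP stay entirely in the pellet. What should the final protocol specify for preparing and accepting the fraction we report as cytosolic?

The reported pool is probably the smallest one present. If 3% of the protein is cytosolic and 20% lies in intermediate compartments, Golgi and transport carriers, recovering just a tenth of the latter in the supernatant raises the result to 5%. Small contaminations therefore matter.

The detergent amounts to 10 µg, or about 8 nmol, against perhaps 20 to 40 nmol of cellular cholesterol. Digitonin is thus limiting and should be consumed mainly at the plasma membrane, with incomplete opening revealed by Hsp90 retention. Golgi membranes contain more cholesterol than ER, so some leakage remains possible, although this dose gives no reason to change the extraction. Ten minutes on ice allows little degradation or further trafficking, and PVDF with equal cell equivalents suits the comparison.

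Sedimentation is less forgiving. Permeabilized cells and their attached ER pellet readily, but a 60 nm carrier of roughly 100 to 200 S moves only about 1 to 2 mm in ten minutes at 16,000×g, through a liquid column several millimetres deep. Any carriers escaping the cells would largely stay suspended. At 100,000×g for thirty minutes, they travel nearly twenty times farther and clear, while a free protein of about 5 S moves only around a millimetre.

The existing controls could miss this. PDI and BiP are concentrated in bulk ER and relatively depleted from forward carriers, whereas this protein travels in them. Both markers could therefore look clean while enclosed cargo is counted as cytosolic. Faster spinning removes intact carriers, but cannot remove cargo leaked from Golgi, which requires a soluble luminal marker to detect.

Keep the digitonin step, but respin every supernatant at 100,000×g for thirty minutes at 4°C, combining both pellets. Report the final supernatant as a percentage of total HA signal. Accept samples when Hsp90 is released and PDI, BiP and a soluble Golgi luminal marker, such as Cab45, remain pelleted. Carrier contamination is an unproven risk, but plausible enough to justify the spin even for a minor readout.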